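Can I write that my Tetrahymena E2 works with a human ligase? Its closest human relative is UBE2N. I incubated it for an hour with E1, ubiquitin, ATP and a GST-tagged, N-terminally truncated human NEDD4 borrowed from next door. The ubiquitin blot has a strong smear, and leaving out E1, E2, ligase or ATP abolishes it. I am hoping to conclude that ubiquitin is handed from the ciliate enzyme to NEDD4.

What stands out is the tagged, truncated HECT ligase from another species, controlled only by omissions. A similar HUWE1 construct can build polyubiquitin when given an E2 variant with no catalytic cysteine, while remaining silent without it. That rests on little evidence and may not apply to NEDD4. Still, your no-E2 tube loses the protein's physical presence as well as its activity, so it cannot tell you which is required.

Here is what I would do.

1. Establish loading using 2.5 µM E2, 300 nM E1, 20 µM ubiquitin and 5 mM ATP in a magnesium buffer. Exclude the ligase and any variant partner, as they can drain the thioester. Stop within ten minutes at room temperature and run nonreduced and reduced portions. Only the former should contain a band roughly 8.5 kDa above the E2.
2. Make the active-site alanine mutant, avoiding serine, which can still take ubiquitin. Use the same purification, then verify folding and failure to load.
3. Repeat your NEDD4 experiment with matched concentrations of both forms, blotting reduced samples for ubiquitin. Keep the four omissions if there is room, but give the mutant priority.
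4. Try both forms with a compatible RING ligase if you can get one, since RINGs leave the chemistry to the E2.
5. Because yours resembles UBE2N, perform the ligase reactions with and without its UEV partner. The partner often enables K63-linked chains, but its effect is not consistent across systems. Check for monoubiquitination and free chains, including di-ubiquitin near 17 kDa, before scoring anything negative.

Loading plus a cysteine-dependent smear supports your claim. If the mutant smears too, your enzyme might still work. Reduce the time or concentrations, use full-length NEDD4, or watch purified, loaded E2 discharge onto it without E1.

For now, write that conjugate formation requires the E2 preparation and that its catalytic role is untested.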